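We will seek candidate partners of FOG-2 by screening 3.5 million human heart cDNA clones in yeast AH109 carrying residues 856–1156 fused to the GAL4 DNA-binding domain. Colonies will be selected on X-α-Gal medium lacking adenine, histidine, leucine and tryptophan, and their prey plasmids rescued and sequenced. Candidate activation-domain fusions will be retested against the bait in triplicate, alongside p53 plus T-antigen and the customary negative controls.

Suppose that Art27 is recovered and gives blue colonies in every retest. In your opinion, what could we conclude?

The first thing I would ask is whether either fusion could turn on the reporters alone. A fragment of a transcriptional regulator tethered to the GAL4 DNA-binding domain certainly can, but a bait active enough to give blue growth without adenine and histidine would swamp your screen and show up with the empty prey vector. Art27 already carries an activation domain, so it would need to reach the promoters independently or bind the GAL4 portion of the bait. Pairing it with empty bait vector and an unrelated bait such as lamin tests that. I take these to be among your customary negatives, so self-activation is unlikely to pass unnoticed.

The medium offers little scope for a false result. Omitting leucine and tryptophan simply maintains the plasmids, and although HIS3 is somewhat leaky in AH109, the simultaneous adenine requirement is stringent. X-α-Gal reports secreted α-galactosidase from the GAL4-responsive MEL1 gene. Its colour can spread around crowded colonies, but neither the dye nor its trace of solvent would make separate retests grow and turn blue only with this pair. Rescuing and retransforming the plasmid also leaves behind host mutations and any second library plasmid.

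The remaining possibility is that Art27, a small prefoldin-like protein, recognises a poorly folded stretch of the truncated bait, or that a yeast protein bridges the two. General stickiness should show with the unrelated bait. The subtler versions are ordinary limits of the method, and nothing here makes them likelier than real binding.

Provided the insert is in frame and the controls behave, you could conclude that Art27 interacts reproducibly with the C-terminal FOG-2 fragment in yeast and is a good candidate partner, which is what the screen set out to find. I would follow with co-immunoprecipitation of the full-length proteins, ideally from cardiac cells, and a purified-protein pull-down to establish direct contact.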